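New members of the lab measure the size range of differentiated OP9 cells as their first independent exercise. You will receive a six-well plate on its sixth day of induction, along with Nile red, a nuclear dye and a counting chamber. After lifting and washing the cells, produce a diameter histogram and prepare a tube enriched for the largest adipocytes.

1. Withdraw a well-mixed sample before the first wash. It records what was present before centrifugation could remove anything.
2. Spin gently and retain everything. Although adipocytes from tissue rise, expect these in the pellet, which spans all stages at around 7–40 µm and includes many cells wider than 35 µm. Treating it as progenitor waste would throw away your sample.
3. Examine the sediment, liquid and surface for cells with both nuclei and droplets. Human marrow stromal, C3H10T1/2 and mouse ear cultures can give floating adipocytes, and why cultures behave differently remains unresolved.
4. Match pellet counts and the histogram against your initial sample, particularly beyond 30 µm. Complete recovery in the pellet has not been established. Missing cells may be higher up, while loose lipid points to breakage.
5. Assess droplet morphology alongside diameter, because Nile red also labels many small cells.
6. Enrich pelleted adipocytes with a calibrated micropillar size separator, since conventional sorters lose many large cells. If a floating layer does develop, collect and wash it.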